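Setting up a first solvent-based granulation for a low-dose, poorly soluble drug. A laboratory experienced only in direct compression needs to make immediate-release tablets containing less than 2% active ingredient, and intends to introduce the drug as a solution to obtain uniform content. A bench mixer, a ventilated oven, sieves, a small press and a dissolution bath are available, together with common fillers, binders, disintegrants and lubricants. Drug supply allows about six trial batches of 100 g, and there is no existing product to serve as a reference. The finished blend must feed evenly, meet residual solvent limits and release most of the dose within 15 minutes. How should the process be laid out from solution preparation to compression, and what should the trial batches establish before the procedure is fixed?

Dissolve the drug and povidone (3% of batch weight) in minimal ethanol, at most about 15 to 20 mL. Add slowly to mixing lactose and 2% croscarmellose, followed by a vessel rinse, drying between portions if pasty. Sieve at 1.4 mm, evaporate under extraction, then dry at 40 °C, provided the oven is solvent-rated. Resieve at 0.7 mm, blend in microcrystalline cellulose (half the lactose weight) and another 2% croscarmellose, lubricate with 0.5% magnesium stearate for two minutes and compress.

Practise on placebo first. Drying with cellulose can slow or speed release unpredictably, so use three active batches to compare this baseline, cellulose added before drying, and a dry blend. Use one to adjust liquid volume, povidone or surfactant, or to load onto croscarmellose alone if release lags, and two to repeat the best.

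Establish flow, drying time, hardness range, content uniformity and at least 80% release at 15 minutes. Confirm ethanol below 5,000 ppm by headspace GC, assay sieve fractions for drug migration, and retest dissolution after humid storage for recrystallisation.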